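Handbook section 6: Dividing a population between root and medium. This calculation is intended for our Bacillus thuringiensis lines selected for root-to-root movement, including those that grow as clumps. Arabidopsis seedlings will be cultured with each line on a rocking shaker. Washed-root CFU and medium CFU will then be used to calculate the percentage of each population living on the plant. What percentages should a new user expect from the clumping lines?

Root counts come from lifted, washed seedlings, and that handling can strip most of a thick biofilm. Expect clumping lines' percentages probably to read too low.

1. Image before lifting and after gentle rinsing, to reveal losses.
2. Keep dropped clumps with the rinse, because they lived on the root.
3. Disperse and plate root, rinse and medium, checking microscopically because clumps undercount.
4. Subtract carried-over free cells from the rinse, since they were never attached.
5. If restoring the remainder reorders the lines, first try calculating percentages from root plus corrected rinse counts.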